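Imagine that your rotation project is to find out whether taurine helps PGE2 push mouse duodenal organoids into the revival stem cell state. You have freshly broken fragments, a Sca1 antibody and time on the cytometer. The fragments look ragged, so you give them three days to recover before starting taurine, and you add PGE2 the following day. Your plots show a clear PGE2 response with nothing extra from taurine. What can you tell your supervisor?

Most of us would trust the control and call taurine inactive, but PGE2 works even in cultures too old to reveal some enhancers. Those ragged fragments had active YAP, which drives revival and wanes after about 72 hours. Anything that only extends that activity must arrive while it lasts. So give taurine or vehicle on Day 1, refresh with or without PGE2 on Day 2, and analyze all four groups on Day 3. We know this pattern from only one compound, so repeat the later schedule too and see whether timing matters for yours.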